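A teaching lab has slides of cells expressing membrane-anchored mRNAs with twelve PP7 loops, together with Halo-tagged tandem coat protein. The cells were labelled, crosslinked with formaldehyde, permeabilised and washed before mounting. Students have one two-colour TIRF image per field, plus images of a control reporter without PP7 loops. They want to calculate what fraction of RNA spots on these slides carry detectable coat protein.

These images arise from molecules crosslinked in place, so waiting cannot change which RNAs carry protein. In living cells, coat proteins can leave within seconds and be replaced, which calls for fast frames to measure dwell and minutes of observation to score recruitment. Fixation has stopped that exchange, so one image suffices.

Count N RNA spots, of which M have protein within a fixed matching radius, and report f = M/N. Apply the same radius and threshold to the loopless control to estimate chance overlap. The result describes detectable protein retained on the fixed slides.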